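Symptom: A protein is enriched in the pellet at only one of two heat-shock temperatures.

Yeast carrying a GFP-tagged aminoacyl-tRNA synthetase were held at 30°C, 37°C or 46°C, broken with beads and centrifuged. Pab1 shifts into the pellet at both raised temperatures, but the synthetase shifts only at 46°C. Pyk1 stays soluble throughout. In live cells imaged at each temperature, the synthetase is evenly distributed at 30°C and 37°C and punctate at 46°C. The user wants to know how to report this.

Writing off the 37°C lane as a preparation failure would discard a sound result.

That suspicion belongs to cases in which a protein forms visible foci under mild stress yet shows no pellet enrichment. Such foci may shed the protein during native lysis, even though Pab1 still sediments. Treating the cells with 1% formaldehyde for an hour on ice, then 0.1 M glycine, can preserve the association.

Here, however, the synthetase is already diffuse in living cells at 37°C. There are no visible foci for lysis to destroy, and the images agree with the blots at every temperature. A crosslinked repeat is not needed to reconcile them.

Finish the usual analysis. Measure unsaturated bands, divide pellet signal by supernatant signal, and compare each heated sample with the 30°C control across replicates. Present the foci counts alongside the blots, because the negative finding rests on both. Report that the synthetase forms stable, sedimentable assemblies at 46°C, with no detectable recruitment at 37°C under these conditions. Call those assemblies stress granules only if they colocalize with a marker.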